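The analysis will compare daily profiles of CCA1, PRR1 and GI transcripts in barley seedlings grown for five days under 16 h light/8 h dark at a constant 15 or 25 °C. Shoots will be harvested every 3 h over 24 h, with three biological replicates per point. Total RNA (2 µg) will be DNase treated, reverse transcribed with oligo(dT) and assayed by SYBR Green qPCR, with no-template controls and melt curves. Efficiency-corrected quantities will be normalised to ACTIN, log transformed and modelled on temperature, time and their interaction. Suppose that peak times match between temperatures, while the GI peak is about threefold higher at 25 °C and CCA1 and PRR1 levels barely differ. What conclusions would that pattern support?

Let's follow a GI transcript from shoot to ratio. Extraction losses and oligo(dT) priming affect it alongside the other messages, and shared losses largely cancel on normalisation. Residual genomic DNA could survive DNase and escape the no-template controls, but it would mainly fill in troughs. To triple a peak it would have to outweigh the cDNA at one temperature alone, which is implausible.

Then we divide by ACTIN. Could warmth lower that denominator? It would need to fall threefold, which would also lift CCA1 and PRR1 unless both happened to fall in step. Even a dip confined to GI's peak should distort PRR1, whose expression overlaps it. Modest ACTIN drift is possible, but it is a poor explanation for this pattern.

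We can therefore conclude that growth at 25 °C selectively raises peak GI transcript abundance about threefold, with little change in CCA1 or PRR1 and no phase shift resolved by three-hour sampling. An interaction on the log scale would indicate a changed profile shape, whereas a temperature effect alone would indicate proportional scaling. This describes entrained seedlings of equal age, with the warmer ones further developed. Claiming temperature compensation would require free-running period measurements.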